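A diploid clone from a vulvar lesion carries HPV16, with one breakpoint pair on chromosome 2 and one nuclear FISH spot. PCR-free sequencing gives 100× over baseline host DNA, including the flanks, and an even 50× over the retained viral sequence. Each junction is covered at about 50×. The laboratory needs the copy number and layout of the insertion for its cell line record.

Begin with how reads accumulate. Every copy of a sequence contributes about the same depth, d. Ordinary host DNA is present twice in a diploid cell, so 2d = 100 and d = 50.

Viral reads pool all viral DNA, wherever it lies. The total per cell is therefore ploidy × viral depth / baseline host depth = 2 × 50 / 100 = 1.

Junction reads arise only from the chromosome carrying the insertion. Each junction has 50/d = 1 copy. The flanks have 100/d = 2 copies, and subtracting the two normal alleles leaves no amplification.

In general, the total equals the copies at the mapped site plus those elsewhere. When that total is large, some can lie in an unnoticed head-to-tail viral array, which has just two host junctions at any length. Fiber-FISH and a single-cutter Southern blot are then needed to apportion them. Here, deep and even coverage fixes the total at one, and the mapped site requires that one. The remainder is zero.

Record a single-copy integrant on chromosome 2, bounded by the mapped junctions, with unamplified flanks. No partitioning is needed.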